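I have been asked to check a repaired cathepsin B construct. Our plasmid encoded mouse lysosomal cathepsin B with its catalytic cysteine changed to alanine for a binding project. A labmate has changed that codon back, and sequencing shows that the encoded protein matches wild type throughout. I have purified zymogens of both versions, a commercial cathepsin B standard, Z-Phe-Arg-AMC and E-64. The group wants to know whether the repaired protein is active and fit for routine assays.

Can I require E-64 to shut this enzyme down? That would be unsafe for a naturally inactive paralog given back its cysteine. Such a protein keeps its other substitutions, and may be active while resisting inhibitors, escaping probes and quickly destroying itself. Mine, however, matches wild type throughout. It is ordinary cathepsin B, so the usual inhibition test applies.

1. I will activate both zymogens by our normal procedure, using immobilized pepsin at pH 4, with a pepsin-only mock alongside. I will stop with 10 µM pepstatin A, spin out the beads and check processing on a gel.

2. I will prepare 200 µL wells in citrate-phosphate buffer at pH 5.5 with 2 mM DTT, using several enzyme dilutions to find one that gives straight traces. The plate will also carry substrate blanks, the mock, the alanine version and the commercial standard.

3. I will preincubate paired wells for fifteen minutes with 10 µM E-64 or vehicle. Equal waiting times keep any decay from looking like inhibition.

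4. I will add Z-Phe-Arg-AMC to 25 µM, read for thirty minutes and fit the initial slopes.

5. I will calculate residual activity as (E-64 slope − blank slope) / (vehicle slope − blank slope), and compare the uninhibited rate per amount of protein with that of the standard.

I will pass the preparation if replicate rates scale with concentration, are reasonably close to the standard, and are almost abolished by E-64, with the alanine version and mock at background. If much activity survives E-64, I will treat that as a fault. Survival in the standard too would send me to the inhibitor stock and assay setup. Survival only in our preparation would suggest a contaminating protease, and I would repurify before anyone uses it.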